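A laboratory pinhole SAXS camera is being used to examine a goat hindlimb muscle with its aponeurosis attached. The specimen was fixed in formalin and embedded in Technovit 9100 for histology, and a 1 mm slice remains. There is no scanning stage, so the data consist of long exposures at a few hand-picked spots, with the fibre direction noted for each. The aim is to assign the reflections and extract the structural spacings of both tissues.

A repeat of spacing d scatters at q = 2π/d. Myofilaments form a hexagonal lattice across the fibre, so for lattice constant a,

q(h,k) = [4π/(√3 a)] √(h² + hk + k²).

The (1,0) and (1,1) peaks therefore lie perpendicular to the fibres, with positions in the ratio √3. If processing scales a by s, each position becomes q/s and the ratio is unchanged. For Technovit 9100, s is roughly 0.7, so q rises about 1.4-fold, beyond narrow native windows.

Collagen repeats along its axis, giving meridional orders at q = 2πn/D. Their visibility requires regular electron-density contrast, which mechanical strength does not guarantee. They can disappear entirely in this resin, by an unknown mechanism. Ethanol alone removes muscle peaks and leaves some collagen orders, so it cannot stand in for the full protocol. These changes belong to the specimen and apply on any camera.

1. Measure unprocessed tissue from the same source if available, since even that can lack muscle peaks. A piece withdrawn just before embedding helps locate any loss.
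2. Divide the reference positions by 0.7. Native values near 0.17 and 0.30 nm⁻¹ suggest starts around 0.25 and 0.43 nm⁻¹.
3. Refine these on summed equatorial sectors. Fit each exposure with two Gaussians plus background, allowing ample shifts and broadening.
4. Verify the orientation and √3 ratio, then report 2π/q as altered by processing.
5. Sum the meridional sectors, and fit collagen only if orders appear for D near 64–67 nm. A featureless profile does not establish that collagen is absent or diseased.
6. If orders survive, use the fifth and sixth, because the third can overlap muscle scattering. Calculate D = 2πn/q. A raised sixth-to-fifth intensity ratio suggests dehydration.

The factor 0.7 and the collagen loss rest on scant bovine evidence, so confirm them with pilot exposures at your own thickness. If D is essential, prepare tissue in formalin alone.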